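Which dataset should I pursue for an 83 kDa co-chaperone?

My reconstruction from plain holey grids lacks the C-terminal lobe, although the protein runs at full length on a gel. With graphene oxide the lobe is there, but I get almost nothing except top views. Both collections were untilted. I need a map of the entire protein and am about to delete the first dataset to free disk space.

Best answer: Such maps probably arise when the air–water interface damages most molecules, whose averages then swamp the survivors. Keep those movies. From the entire stack, discard the big lobeless classes, then rerun 2D classification with more classes until new complete views stop appearing. 3D sorting may distinguish them less cleanly. Pool sharp, lobe-bearing classes with your graphene oxide particles if they add orientations. This has little validation, so check that side views actually emerge. Otherwise, trial a 30–35° tilt, which loses signal and is unpredictable but can work at 83 kDa.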